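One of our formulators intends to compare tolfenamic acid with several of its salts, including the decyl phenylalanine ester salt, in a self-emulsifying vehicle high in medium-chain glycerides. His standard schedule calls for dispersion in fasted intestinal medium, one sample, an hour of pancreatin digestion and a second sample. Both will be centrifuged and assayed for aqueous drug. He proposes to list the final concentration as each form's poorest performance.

The schedule needs early samples, because the final concentration is not necessarily the poorest. At 90% saturation in 60% medium-chain glycerides, 30% surfactant and 10% ethanol, the free acid and the decyl phenylalanine ester salt disperse well, then move into dense oil and some precipitate within minutes of enzyme addition. With that salt, most drug is aqueous again after an hour, so both of his readings could be high despite a sharp fall between them. Any rebound of the free acid is smaller, with mixed evidence behind it.

He should revise the work as follows.

1. Set up replicate digestions of each form in fasted medium at pH 6.5 and 37 °C, so that a real dip can be distinguished from scatter.
2. Take a sample immediately before adding pancreatin.
3. Sample again at 5, 15 and 60 minutes. The two early times are the essential change.
4. Inhibit lipase in each digestion sample at once, so that digestion does not continue in the tube.
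5. Centrifuge all samples identically. A spin of 9,800 g for 15 minutes at 37 °C works.
6. Remove the aqueous phase without disturbing the oil just above the pellet, which would carry drug into the assay.
7. Measure the concentrations and correct them for dilution.
8. Compare each early value with the two ends. One clearly below both means that endpoint sampling misses a trough.

If he later wants just a high and a low sample, pre-enzyme and about 5 minutes is the first pair to try, checked against each form's time course. It will not necessarily bracket the range: some more lipid-soluble salts, loaded more heavily in this vehicle, are mostly in dense oil before digestion begins.

Approve the comparison with the expanded schedule, and have him list each form's lowest observed concentration and its time beside the final value.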